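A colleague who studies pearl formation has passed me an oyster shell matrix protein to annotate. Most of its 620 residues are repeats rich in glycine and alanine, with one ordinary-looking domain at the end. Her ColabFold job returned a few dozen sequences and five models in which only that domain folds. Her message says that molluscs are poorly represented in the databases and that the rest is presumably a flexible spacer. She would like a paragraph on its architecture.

A few dozen hits only tells me what MMseqs2 found. It can pass over low-complexity matches that are sitting in the databases, and the resulting lack of alignment could itself explain her floppy spacer. So my first job is a residue-by-residue count of non-gap sequences.

If the repeats are bare, I need Jackhmmer, which sometimes retrieves hundreds of times as much. The protein is short enough to search intact, and I must leave it unmasked. I'll combine UniRef90, small BFD and MGnify hits at 20% identity or better and at least 50% coverage, easing the latter if the end domain's homologues vanish. Once I see greater depth over the repeats, I'll run five models with eight ensemble passes and Amber relaxation, then repeat independently.

Her paragraph should give regional depth and pLDDT from both searches. Any reproducible fold goes in as a possibility, since the new matches might share nothing but composition. I don't know how well this carries over to shell proteins, so I would suggest checking chemical shifts in the assembled matrix.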